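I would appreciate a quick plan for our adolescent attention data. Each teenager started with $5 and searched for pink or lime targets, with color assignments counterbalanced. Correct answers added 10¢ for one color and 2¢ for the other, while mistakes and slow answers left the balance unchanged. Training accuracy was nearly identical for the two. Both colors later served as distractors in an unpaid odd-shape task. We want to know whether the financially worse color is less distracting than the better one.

What training reinforces depends on how much better a correct answer pays than a miss. That causes trouble when a supposedly punished color carries an even larger fine for missing it, because finding it is then rewarded. Your colors only ever add money, with incentives of +10¢ and +2¢, just as you intended. Keep your schedule and use the ordinary analysis. Average each teenager's correct test latencies by distractor color, run a paired t test, report the difference with its confidence interval, and check error rates. Interpret it as an effect of reward size.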